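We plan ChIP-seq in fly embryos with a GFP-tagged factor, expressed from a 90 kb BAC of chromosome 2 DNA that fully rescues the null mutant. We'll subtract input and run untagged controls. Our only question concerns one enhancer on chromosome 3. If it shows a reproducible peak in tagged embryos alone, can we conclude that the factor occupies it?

Most people would ask whether GFP cripples the protein, but your rescue answers that.

More interesting is that your strains differ in something besides binding that feeds the score, namely DNA copy number. Such passengers can decide comparisons, as when a brain-scan smoothing method wins on accuracy merely by smoothing less. With BACs, suspect peaks can crowd the whole source interval despite both controls, probably because of the extra copies, so calls there are excluded unless independently supported.

That effect, however, needs the transgene's reads to align to the site being judged. Yours will align to chromosome 2, wherever the construct is inserted, and your enhancer is on chromosome 3. Analyse as planned, and read such a peak as evidence of occupancy.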